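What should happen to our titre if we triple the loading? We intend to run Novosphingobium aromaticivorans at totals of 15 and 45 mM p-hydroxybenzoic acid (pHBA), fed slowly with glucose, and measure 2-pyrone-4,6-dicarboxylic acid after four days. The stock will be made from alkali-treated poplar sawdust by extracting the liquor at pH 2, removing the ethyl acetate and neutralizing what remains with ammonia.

Tripling a crude stock also triples whatever was added to neutralize it. If the substrate is only a fraction of the acid present, counterions outnumber it severalfold, and they can reach the cells' limit while the substrate loading still looks modest.

Your stock could contain about four ammonium per pHBA, most likely because other acids follow it into the solvent. Add perhaps 0.6 for pH control, and the two runs reach about 70 and 210 mM. Those fall on either side of the roughly 100 mM where inhibition sets in, and organic contaminants may worsen matters. Expect much less than triple the product, which could easily be mistaken for the limit of the strain's pathway.

For the higher loading, take the liquor to pH 5.5 and extract twice with equal volumes of solvent, confirming recovery. Back-extract with plain water, using about twenty 200 mL portions per 1.6 L and keeping at least 500 mL of ethyl acetate present. Concentrate to about 75 mM, neutralize, and determine ammonium per pHBA. A ratio near 1.1 leaves room for your 45 mM run, whereas a ratio near 4 confines you to about 20 mM.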